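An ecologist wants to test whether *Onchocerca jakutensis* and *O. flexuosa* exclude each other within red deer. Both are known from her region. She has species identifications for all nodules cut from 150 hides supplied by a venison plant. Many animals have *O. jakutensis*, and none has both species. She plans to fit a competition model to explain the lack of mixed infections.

Start with how a mixed infection enters the records. The deer must carry both species, and both must be recovered. Let m be the true proportion with both, a the chance of finding *O. jakutensis* in such a deer, and b the chance of then also finding *O. flexuosa*. The expected recorded proportion is m × a × b.

Skinning makes a and b very different. The hide retains *O. jakutensis* nodules, while *O. flexuosa* nodules generally stay in the carcass's back fascia. If b approaches zero, the product approaches zero whatever m is. Apparent exclusion therefore needs no competition. Nor can she divide by b, since no dependable value exists.

She must raise b by sampling differently. In deer chosen regardless of visible nodules, she should inspect each inner hide and its untrimmed carcass, covering the fascia from shoulder blades to sacrum and the thighs. Worms from each surface need morphological and nd5 or cox1 identification. Tabulating species against surface checks the separation, which rests on limited evidence.

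Only deer examined on both surfaces should enter her test of association.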